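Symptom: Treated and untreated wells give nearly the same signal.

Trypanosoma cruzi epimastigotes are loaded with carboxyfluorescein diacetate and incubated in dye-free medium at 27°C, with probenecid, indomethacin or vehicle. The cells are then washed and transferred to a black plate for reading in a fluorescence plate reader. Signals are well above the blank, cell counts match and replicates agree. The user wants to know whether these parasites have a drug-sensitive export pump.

Repeat loading and efflux at 37°C, keeping a duplicate set at 27°C. At their growth temperature, uninhibited parasites probably lose too little dye for a blocked pump to stand out. Warming can widen the difference considerably, whereas raising the reader's gain cannot.

1. Titrate around 7.5 mM probenecid or 600 µM indomethacin, because half these doses may show nothing. Include 200 µM MK-571.
2. Load one million cells per sample in RPMI with 5 µM dye and inhibitor or vehicle for 30 minutes. Save a portion on ice.
3. Pellet at 1,000 × g for 10 minutes, then incubate for 30 minutes in prewarmed, dye-free medium containing the same inhibitor.
4. Pellet again and read equal cell numbers in cold PBS.
5. Subtract blanks and divide treated by vehicle signal within each temperature.

A ratio reproducibly above one supports ABCC-like export, provided the saved portions, once washed, show similar loading. Confirm viability for every treatment at 37°C, since a well average conceals damaged cells. Use the 27°C set to describe activity at insect temperature.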